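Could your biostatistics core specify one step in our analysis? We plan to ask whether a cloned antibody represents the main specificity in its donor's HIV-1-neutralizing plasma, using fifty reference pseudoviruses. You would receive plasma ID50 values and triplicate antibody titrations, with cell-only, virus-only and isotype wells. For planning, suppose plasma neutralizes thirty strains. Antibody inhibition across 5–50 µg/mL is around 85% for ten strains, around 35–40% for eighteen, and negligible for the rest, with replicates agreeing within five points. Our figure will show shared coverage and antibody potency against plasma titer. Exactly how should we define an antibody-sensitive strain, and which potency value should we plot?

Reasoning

The usual rule calls a strain sensitive if inhibition reaches 50% by the highest concentration, which would give ten strains here. However, eighteen more stay at 35 to 40% across a tenfold concentration range. Weak binding should produce a rising curve, whereas a flat one suggests that the antibody has saturated a susceptible fraction of the virions. Heterogeneous Env glycosylation or conformation could cause this.

Noise is an unlikely explanation with replicates within five points. Nonspecific inhibition is also unlikely, since twenty-two strains are unaffected, and the isotype wells test it directly. The conventional cutoff would therefore probably label eighteen recognized strains as resistant, reducing apparent coverage from twenty-eight to ten. Assigning them an IC50 above 50 µg/mL would also confuse incomplete neutralization with low potency.

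Recognition still differs from explaining the plasma. An antibody that plateaus at 40% cannot alone produce an ID50, although related antibodies against the same epitope might. Matching coverage and correlated potency would support a shared specificity without proving that this clone is sufficient.

A strain should thus be called sensitive when inhibition exceeds the isotype control by at least 20 percentage points at two consecutive concentrations in all three replicates. Shared coverage is the overlap of those strains with the thirty neutralized by plasma. For potency, fit each curve with a free upper plateau and plot the relative IC50, the concentration giving half of that strain's own maximum, against plasma ID50 on logarithmic axes, with plateau height shown by color. These midpoints very probably lie below 5 µg/mL, so the dilutions must extend low enough to bracket them, with any unbracketed value shown as an upper bound.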